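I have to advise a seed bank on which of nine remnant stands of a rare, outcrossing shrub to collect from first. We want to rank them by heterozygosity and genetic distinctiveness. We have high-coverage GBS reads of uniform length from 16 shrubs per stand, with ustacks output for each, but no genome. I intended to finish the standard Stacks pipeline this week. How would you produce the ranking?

Your ranking depends on how loci are matched between shrubs. The standard cstacks merge can lose most shared tags unnoticed, especially the well-covered ones, leaving you comparing stands on a depleted marker set.

Gather every shrub's consensus sequences into one FASTQ, with fixed high qualities and unique names that record the shrub. Feed this back to ustacks with `-m 1`, because the records are loci already, and `-M 2 -N 4`. Keep tags occurring in at least 72 shrubs.

Then use a blastn self-comparison to keep one tag from each group with 98% or greater identity. Duplicate alleles make heterozygotes look homozygous, corrupting the very quantity you are ranking.

Map reads with Bowtie 2 and retain GATK genotypes backed by about eight reads or more. Calculate heterozygosity and pairwise FST on loci scored in all nine stands.

The method has not been widely validated, so check it against cstacks on your installation. Also see whether the ranking survives neighbouring mismatch and identity settings, since merged paralogs inflate heterozygosity.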